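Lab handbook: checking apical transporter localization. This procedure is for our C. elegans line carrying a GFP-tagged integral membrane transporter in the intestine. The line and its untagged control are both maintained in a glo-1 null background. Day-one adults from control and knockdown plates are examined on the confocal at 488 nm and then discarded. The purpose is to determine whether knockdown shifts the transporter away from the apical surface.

Image these animals live. When autofluorescent gut granules hide a membrane-anchored reporter, brief fixation in 95°C water is useful for clearing their signal. However, glo-1 null animals lack those granules, so heating has little to offer and would distort the lumen beside the membrane being measured.

1. Mount adults on an agar pad in 3 mM levamisole, because movement blurs the thin apical border.
2. Set the laser and gain on the brightest tagged group without saturating the detector. Keep these settings throughout so that intensities are comparable.
3. Record a few untagged animals, which provide the ordinary tissue background for subtraction.
4. Collect stacks from the same intestinal region soon after mounting. Expression can vary along the gut, and prolonged immobilization stresses the worms.
5. Measure apical and cytoplasmic intensity in matched optical sections, subtract background from each, and divide the first by the second. Matching matters because the living lumen is a flattened ribbon.
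6. Compare this ratio between treatments across independent plates, averaging within each worm so that cells are not counted as separate animals.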